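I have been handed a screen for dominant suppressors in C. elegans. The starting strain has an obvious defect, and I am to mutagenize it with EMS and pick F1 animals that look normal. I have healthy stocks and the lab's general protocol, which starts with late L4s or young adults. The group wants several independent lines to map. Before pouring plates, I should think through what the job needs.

A quick tally of normal-looking F1s would overstate how many mutants I really have. An ethylated guanine can be copied correctly several times before it mispairs. If I expose old parents, the mutation may first appear partway through the F1's development, rescuing its body while missing its germline.

I need those divisions to happen in the parent, so I will treat L2s. I will bleach, hatch the eggs without food, feed the larvae together, and time the first molt on a pilot plate by the pause in pumping and movement. Anything from L1 to L3 is acceptable, but a vulval crescent means I have waited too long.

Won't so few germ cells flood me with siblings? The same delay should keep most clones to a handful. I will spread the parents widely and credit one line per plate.

Then I will divide the number of candidates with suppressed F2 by the number that were fertile, and treat earlier if that fraction is low. I am confident about avoiding adults, although the evidence that L2 beats its neighboring stages is thin.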